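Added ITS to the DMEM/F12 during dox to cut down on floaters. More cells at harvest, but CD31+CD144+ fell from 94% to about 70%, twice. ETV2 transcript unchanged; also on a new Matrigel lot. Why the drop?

My best bet is the insulin in the ITS, which lowers purity during ETV2-only induction. It may let poorly induced cells that used to float off stay and dilute your endothelium. Bulk ETV2 transcript can miss that minority. The Matrigel lot is less likely.

- Run wells with and without ITS on the new Matrigel, adding the old lot if any remains. Recovery without ITS clears the matrix; if both stay low, change lots.
- Stain for TRA-1-60 or OCT4, looking for positives among the CD31-negative cells.
- Calculate absolute double-positive yield. If it has held or risen, you are mainly keeping extra bystanders.

I'd drop the ITS and remove floaters with daily medium changes. Cell loss is normal in plain DMEM/F12, so start nearly confluent (about 2 million per six-well well). If you need more cells, keep all 72 hours of dox insulin-free, then expand on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Mixed batches can be enriched with CD144 beads.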